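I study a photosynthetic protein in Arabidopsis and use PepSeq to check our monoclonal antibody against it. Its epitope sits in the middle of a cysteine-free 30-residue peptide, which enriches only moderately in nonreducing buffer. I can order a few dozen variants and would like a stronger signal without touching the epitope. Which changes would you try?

Most people would first add a terminal cysteine, hoping that dimers will bind more avidly. Expect a loss instead, because a lone cysteine tends to reduce PepSeq enrichment even at distant positions.

Spend your order mainly on other flanking substitutions. These can raise or lower Z substantially, but no amino acid reliably helps, so test them in triplicate beside the parent and retest the winners. Evidence for the cysteine effect is narrow. To check it, include several flanking cysteine variants and take the median of their Z scores divided by the parent's.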